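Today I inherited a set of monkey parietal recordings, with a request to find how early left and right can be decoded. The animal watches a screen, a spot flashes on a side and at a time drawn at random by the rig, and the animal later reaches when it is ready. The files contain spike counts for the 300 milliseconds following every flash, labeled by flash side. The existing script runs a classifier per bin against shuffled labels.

Could slow activity fake an early onset here? That happens when epochs are selected backward from a self-timed action, dropping the occasions when the same state led to nothing. If I were predicting free choices from reach-aligned data, I would need regularly sampled windows and a null with matching dynamics.

But these epochs follow every flash, and the rig chose both time and side. Neural state selected nothing, so shuffled labels are a valid null. I'll run the script with held-out blocks, correct across bins, and report the latency from the flash.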